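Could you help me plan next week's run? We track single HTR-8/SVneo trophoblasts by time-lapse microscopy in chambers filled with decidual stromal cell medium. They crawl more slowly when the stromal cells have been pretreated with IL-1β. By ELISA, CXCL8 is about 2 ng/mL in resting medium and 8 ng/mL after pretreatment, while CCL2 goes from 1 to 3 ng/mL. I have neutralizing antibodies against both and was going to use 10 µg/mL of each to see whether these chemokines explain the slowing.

Your resting medium already contains both chemokines, and trophoblasts appear to need that baseline to move normally. Near-complete blockade could swap an excess for a shortage, leaving the tracks just as short and hiding a real effect.

Aim to remove only the surplus. By 1 − resting/pretreated, that is roughly three quarters of the CXCL8 and two thirds of the CCL2, although those fractions cannot tell you the antibody dose.

Find it in your tracking chambers. Try 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, shifting the range for potency if needed. Test each antibody alone and the pair, in both media, with isotypes matched for total IgG.

From mean speeds, calculate rescue as (pretreated with antibody − pretreated with isotype)/(resting with isotype − pretreated with isotype). Take the lowest dose that approaches 1 without slowing cells in resting medium, then confirm it and its neighbors on fresh batches.

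Evidence for this optimum is limited, so also add graded recombinant chemokines to resting medium and see whether speed falls.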